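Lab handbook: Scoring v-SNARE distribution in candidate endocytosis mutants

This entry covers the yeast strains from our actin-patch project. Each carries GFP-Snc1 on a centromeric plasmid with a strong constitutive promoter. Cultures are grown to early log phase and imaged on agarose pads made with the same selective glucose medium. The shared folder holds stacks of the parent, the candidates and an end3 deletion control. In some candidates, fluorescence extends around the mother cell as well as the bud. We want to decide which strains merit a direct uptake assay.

Use the existing GFP-Snc1 images and score polarity in the usual way. Snc1 becomes a poor guide to compartments when it is weakly expressed in acetate-starved cells, where it turns diffuse while Snc2 stays punctate. Our cells express it strongly and remain in growth medium on the pad, so there is no reason to change reporters.

1. Inspect the parent first. Expect bright bud membranes and some internal puncta. Snc1 is delivered to the bud and retrieved before it spreads far, which keeps the surface signal polarized.
2. Inspect the end3 control. Expect a more even outline around mother and bud, with fewer internal puncta. This shows what failed uptake looks like with our optics.
3. Select small- and medium-budded cells from the transmitted-light image. Secretion shifts toward the neck late in the cell cycle, and selecting without fluorescence avoids favoring striking cells.
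4. Hide the strain names, subtract background, and exclude saturated images. These precautions keep expectations and detector limits from distorting the ratios.
5. Trace the bud and mother outlines in their middle planes, omitting the neck. Divide mean bud intensity by mean mother intensity. A value approaching one indicates loss of polarity.
6. Divide total rim fluorescence by whole-cell fluorescence in the same planes. Impaired uptake tends to raise this fraction, whereas impaired recycling tends to lower it by trapping Snc1 inside.
7. Summarize each of at least three independent cultures separately, and compare it with the parent imaged that day. Cells from one culture share their handling and are not independent replicates.
8. Advance candidates that combine reduced polarity with increased surface signal. That pattern is the expected result of slow internalization. The direct uptake assay is still needed, because actin defects can also disturb where secretory vesicles are delivered.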